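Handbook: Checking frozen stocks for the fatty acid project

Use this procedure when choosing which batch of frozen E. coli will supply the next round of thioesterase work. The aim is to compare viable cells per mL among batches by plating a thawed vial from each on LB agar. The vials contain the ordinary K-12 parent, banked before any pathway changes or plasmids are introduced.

1. Confirm the strain on the label, because it determines when to read the plates. Certain E. coli that overproduce fatty acids reportedly go on yielding new colonies for about five days, with plates at room temperature after the first night. Those need recounting until the total holds steady. These vials hold the unmodified parent, which does not overproduce fatty acids, so the standard schedule applies.

2. Thaw all vials in the same way and mix them gently, so that handling does not create differences between batches.

3. Make tenfold serial dilutions with a fresh tip at each step, since carryover inflates counts.

4. Spread 0.1 mL of three consecutive dilutions in duplicate, to obtain plates with 30 to 300 colonies. Include an unspread plate to check the agar for contamination.

5. Incubate overnight at 37°C and count in the morning, as ordinary K-12 grows readily on LB.

6. Multiply the mean count by the fold dilution and divide by 0.1 mL. Choose the batch from these overnight figures and discard the plates.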